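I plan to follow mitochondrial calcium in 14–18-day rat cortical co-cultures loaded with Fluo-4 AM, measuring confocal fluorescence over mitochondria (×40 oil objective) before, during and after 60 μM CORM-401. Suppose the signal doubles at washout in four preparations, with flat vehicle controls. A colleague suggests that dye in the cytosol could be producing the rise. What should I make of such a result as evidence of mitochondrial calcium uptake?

The key question is where the dye sits. Fluo-4 AM is cleaved by cytosolic esterases and, under ordinary loading conditions, mostly stays in the cytosol and nucleus. Unlike the cationic Rhod-2 AM, it has no charge to drive accumulation in mitochondria. Some may enter organelles, but nothing in your plan enriches that fraction or removes the rest.

Drawing regions over mitochondria will not separate the two pools. A mitochondrion is roughly 0.3–0.5 μm thick, while your optical section will be roughly 1 μm or more, so each region includes cytosol above, below and beside it. For your colleague to be right, that cytosol need only supply most of the signal, which is what I would expect. With a Kd near 350 nM, Fluo-4 would double if calcium rose from about 100 to 280 nM, an ordinary response in neurons or astrocytes, even with no mitochondrial uptake.

The solution change could also cause a mechanical response or focus shift, but flat vehicle controls with the same washout make that unlikely. Those controls and the four preparations support a reproducible effect of withdrawing the compound, without locating it.

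I would report the doubling as a rise in intracellular calcium, most likely cytosolic, on CORM-401 washout. Mitochondria may well take up some of that calcium, but this measurement would not show it. Check whether the nucleus and mitochondria-free cytoplasm rise in parallel, as I expect they will. To test uptake, use a matrix-targeted sensor such as mito-GCaMP or CEPIA2mt together with a red cytosolic indicator, controlling for matrix pH changes because CO can alter respiration. A matrix rise that is suppressed by MCU knockdown while the cytosolic rise persists would be convincing evidence.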